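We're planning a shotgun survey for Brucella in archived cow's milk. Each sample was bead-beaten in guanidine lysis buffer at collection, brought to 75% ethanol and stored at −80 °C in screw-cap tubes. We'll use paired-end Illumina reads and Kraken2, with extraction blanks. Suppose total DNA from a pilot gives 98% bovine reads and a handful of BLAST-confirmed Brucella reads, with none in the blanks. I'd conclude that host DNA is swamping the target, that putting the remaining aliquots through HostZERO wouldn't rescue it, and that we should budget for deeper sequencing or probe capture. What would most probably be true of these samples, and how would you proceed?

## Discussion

Milk carries plenty of somatic cells, and a bovine genome is roughly a thousand times the size of a Brucella genome, so 98% host reads wouldn't surprise me. Could HostZERO remove them? It selectively lyses host cells and degrades the exposed DNA while intact bacteria protect theirs. These samples were bead-beaten in guanidine at collection, so that protection is largely gone. Residual guanidine and ethanol would inhibit the nuclease, and after cleanup it would digest bacterial and bovine DNA alike.

Next I wonder whether the handful of reads is real. Clean blanks make reagent contamination less likely, though such low counts can't exclude it, and BLAST confirmation reduces the chance of a simple Kraken2 error. What remains is that Ochrobactrum, a close environmental relative, is now filed under Brucella in NCBI taxonomy. Reads from conserved regions could therefore carry the right name without indicating brucellosis. That affects how I call positives, but leaves the depletion argument intact.

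Storage worries me little, since DNA keeps well in ethanol at −80 °C, and the pilot would already have shown that it yields libraries. As for depth, ten times the sequencing would turn a handful of reads into a few dozen, perhaps enough for detection but far short of typing. Capture selects by sequence and has no need for intact cells, so it suits this material.

Most probably these tubes hold well-preserved, mixed free DNA with a trace of Brucella or a close relative, and I am confident HostZERO would not rescue them. I would proceed with total DNA extraction and budget for probe capture, carrying the blanks through and calling positives from sequences specific to the classical Brucella species, such as IS711.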